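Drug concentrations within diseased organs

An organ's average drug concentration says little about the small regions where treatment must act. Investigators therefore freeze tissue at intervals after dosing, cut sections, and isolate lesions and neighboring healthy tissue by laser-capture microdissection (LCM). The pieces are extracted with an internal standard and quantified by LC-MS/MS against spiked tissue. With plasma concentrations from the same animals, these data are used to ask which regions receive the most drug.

Before comparing regions, establish how much drug LCM recovers from each. Drug may be lost during sectioning and room-temperature dissection, or remain bound during extraction. Freshly spiked standards reveal neither problem, so an assay can pass its checks and still read low. For lipophilic or unstable compounds, the shortfall may differ severalfold between tissues and reverse their ranking. How widely this occurs is not well established, and factors must be measured for each compound.

Begin at necropsy by reserving material for both LCM and conventional homogenization from the same animals and time points. Include every tissue that can be separated by hand, and trim healthy tissue from lesions. Check stability in each matrix, and minimize time at room temperature.

Next, estimate relative recovery for each tissue:

f = LCM concentration / homogenate concentration.

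Use the geometric mean of the per-animal ratios, with its confidence interval. For a time course, fit both sample types together with dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates are predicted by C, and LCM samples by f × C.

Divide each LCM value by its tissue's f. A raw lesion-to-healthy ratio is thus multiplied by f(healthy) / f(lesion), and inherits the uncertainty of both. Regions accessible only by LCM take the factor of the most similar tissue, an assumption that should be stated and varied.

Finally, plot both sample types by tissue and time, before and after correction. Persistent disagreement suggests that one constant is insufficient. Identify all scaled values, remembering that homogenates are an imperfect anatomical match.

Agreement between methods makes correction unnecessary, and equally low recovery preserves ratios while understating concentrations. Without homogenates or equivalent evidence, report where drug was detected and postpone ranking the regions or explaining their differences.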